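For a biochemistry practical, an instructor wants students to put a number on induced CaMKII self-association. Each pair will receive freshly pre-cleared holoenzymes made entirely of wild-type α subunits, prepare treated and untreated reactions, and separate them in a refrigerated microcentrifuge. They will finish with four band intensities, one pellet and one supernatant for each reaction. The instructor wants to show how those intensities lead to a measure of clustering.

Collect the clusters at the usual 16,000 × g. The reason this force suffices follows from what ends up in a pellet.

Let c be the fraction of kinase in clusters, a the fraction of clustered kinase that the spin collects, and b the fraction of free kinase recovered in the pellet. With pellet signal P and supernatant signal S, the measured fraction is

F = P/(P + S) = ac + b(1 − c).

An untreated sample has c near zero, so its F estimates b. Subtracting gives

F(induced) − F(control) = c(a − b).

Clustering is therefore visible only when a clearly exceeds b. For pure CaMKIIβ, a is low at 16,000 × g, probably because its clusters are smaller or less dense. That isoform needs 30 min at 100,000 × g, following a 45 min pre-clear at the same force. These students have only α subunits. Their clusters pellet well at the lower force while free holoenzymes remain in solution, so the condition is already met.

The procedure follows directly.

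1. To raise c, incubate 0.5 µM of the cleared kinase in low-salt buffer at pH 6.4 with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 for 5 min at room temperature.
2. To estimate b, prepare the same amount of kinase at pH 7.4 with EGTA, withholding calcium, calmodulin and ADP.
3. Spin equal volumes together at 16,000 × g for 30 min at 4 °C.
4. Separate the fractions, bring each pellet to the volume of its supernatant, and load equal volumes so that P and S share a scale.
5. Calculate F for both reactions, and report the two values and their ratio.

A ratio reproducibly above one indicates induced self-association. Because a has not been measured, students should describe F as the fraction pelleted.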